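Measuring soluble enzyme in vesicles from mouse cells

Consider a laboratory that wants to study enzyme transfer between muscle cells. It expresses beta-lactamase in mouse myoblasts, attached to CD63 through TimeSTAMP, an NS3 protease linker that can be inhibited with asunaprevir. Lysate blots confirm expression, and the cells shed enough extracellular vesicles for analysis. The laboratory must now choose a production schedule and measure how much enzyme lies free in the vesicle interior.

The producer cells should be grown without inhibitor. It seems logical to protect the linker during sorting and wash the inhibitor away later, but this yields vesicles whose cargo remains anchored, even after days at room or body temperature. Retained drug is one possible, unproven explanation. Protection also appears unnecessary, because cleavage is evidently slow enough for some fusion to reach vesicles intact. The working rule is that the cleaved fraction is fixed at isolation.

First, transfect three cultures. The production culture receives no asunaprevir at any stage. A reference culture receives 3 µM to mark the uncleaved fusion. A third expresses the enzyme without an anchor to reveal passive loading.

Second, collect the medium after about 48 hours and purify the vesicles. Use or freeze them directly, with no maturation period.

Third, blot cell lysates alongside equal numbers of particles, and calculate:

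Cleaved fraction = free enzyme/(free enzyme + fusion).

Select conditions by free enzyme per particle, since a nearly empty vesicle can still have a high cleaved fraction. A disappointing result calls for a new batch under different conditions.

Fourth, establish that the enzyme is enclosed. It should resist added protease until detergent is included.

Fifth, where recloning is practical, compare a Synechocystis DnaB mini-intein linker, which can supply more free cargo. Include C1A, which prevents N-terminal cleavage, and S155D, which improves the ratio of free to fused protein. This linker also gains nothing from later incubation.

Finally, assay transfer separately, because well-loaded vesicles may remain trapped in endosomes. Chloroquine titrated around 50 µM, with viability checks and a readout at 48 hours, is a starting point borrowed from Cre delivery.

The evidence for these recommendations is limited to CD63 and Cre in HEK293-derived cells, with delivery shown only for the intein. For myoblasts and beta-lactamase, verify the rule by blotting vesicles before and after 24 hours at 37 °C.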